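A broth well containing a moderate dose of a plant flavonol can stay clear overnight, while bacteria cloud the well containing four times as much. The compound possibly clumps or precipitates when concentrated. Anyone screening only the stronger solution would throw away an active inhibitor.

Soap-like compounds show a similar reversal when their binding to bacterial lipids is followed by the release of a fluorescent dye. The glow peaks and then declines with dose, probably because clusters capture and quench the dye. Both assays have a useful range with an upper limit as well as a lower one.

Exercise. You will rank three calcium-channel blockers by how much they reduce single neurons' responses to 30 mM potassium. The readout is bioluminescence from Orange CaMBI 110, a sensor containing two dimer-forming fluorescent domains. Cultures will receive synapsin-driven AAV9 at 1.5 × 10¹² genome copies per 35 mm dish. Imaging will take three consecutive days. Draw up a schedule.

Solution. The material that can associate here is the sensor, and its concentration climbs with time after transduction. Dishes transduced together could pass the upper limit during the experiment. Their responses would shrink, flattering whichever blocker was tested last.

Orange CaMBI 110 is known to form puncta at high expression, though cross-linking is only a proposed explanation. Punctate cells remain fluorescent but emit little bioluminescence and fail to respond. On the sparse evidence available, day 4 is usable at this dose and day 5 is already late.

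Transduce three batches on consecutive days, and record each on its own day 4, with all three blockers and vehicle in every session. Count punctate cells daily from day 3, adjusting the day if needed. Confirm that an untreated sister dish brightens with potassium. Reject punctate cells by appearance before analysis, and report the rejected fraction for each treatment.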